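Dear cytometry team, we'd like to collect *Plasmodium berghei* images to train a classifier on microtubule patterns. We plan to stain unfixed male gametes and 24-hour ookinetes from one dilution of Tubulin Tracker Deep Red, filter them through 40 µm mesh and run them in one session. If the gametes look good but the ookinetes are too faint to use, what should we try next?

Spoiled dye would be the usual suspect, but bright gametes from the same dilution would clear it. We'd look instead at the assumption that two very different cells admit a probe equally. An enclosed target responds weakly however plentiful it is. RNA in some protein complexes, for example, withstands large doses of a digesting enzyme until salt is added, probably because the salt loosens its packaging.

Your enclosed target would be the ookinete's peripheral microtubules. If the dye never reaches them, the classifier will learn that a stage rich in microtubules has none.

Intact 24-hour ookinetes can indeed exclude Tubulin Tracker, although experience differs between groups, so try partial permeabilization with an untreated tube for comparison. Prepare PBS with 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Treat the ookinetes for 2 minutes with 250 µg/mL lysophosphatidylcholine in this buffer, wash, and stain at 1:2000 with anti-P25 for 45 minutes. The gametes need no treatment.

Select ookinetes by P25 and shape, then see whether the treated tube gains peripheral staining. Expect only a fraction to label, so collect extra images, record that fraction, and don't annotate the dark cells as lacking microtubules.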